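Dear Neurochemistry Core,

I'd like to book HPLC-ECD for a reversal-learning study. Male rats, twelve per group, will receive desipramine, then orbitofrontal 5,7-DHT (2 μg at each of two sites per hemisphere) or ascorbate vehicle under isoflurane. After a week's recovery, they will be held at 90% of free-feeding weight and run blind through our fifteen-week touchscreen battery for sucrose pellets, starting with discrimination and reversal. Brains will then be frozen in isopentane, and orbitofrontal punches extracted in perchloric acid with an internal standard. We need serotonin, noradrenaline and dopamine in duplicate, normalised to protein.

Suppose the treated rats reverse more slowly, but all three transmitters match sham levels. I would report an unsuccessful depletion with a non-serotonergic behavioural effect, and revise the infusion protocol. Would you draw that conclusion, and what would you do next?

Tissue will be collected about sixteen weeks after infusion, whereas reversal comes at the start of the battery, probably within weeks two to six. The proposed conclusion assumes that serotonin content stays unchanged over the intervening ten weeks or more.

That assumption is doubtful for a local 5,7-DHT lesion. The toxin destroys orbitofrontal terminals while largely sparing the raphe cell bodies, and serotonergic axons are unusually capable of sprouting and regrowth. The denervated zone would be roughly one or two millimetres across. Even at an illustrative net advance of 10 to 20 µm per day, fibres could cover that distance in 112 days. Surviving terminals may also increase synthesis. Serotonin could therefore be severely depleted during reversal and back near sham levels at collection.

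A failed infusion remains possible, since the toxin oxidises readily, but ascorbate guards against this and the dose is plausible for a local lesion. Punches that include intact tissue could dilute a deficit, although reasonably placed samples should not conceal a large one entirely. Rapid freezing, acid extraction and the internal standard make analytical error an unlikely explanation. Desipramine protects noradrenergic terminals, and vehicle surgery accounts for anaesthesia and needle damage. Nonspecific toxicity cannot be excluded, but normal transmitter levels months later are no positive evidence for it.

The proposed conclusion should therefore not be drawn, because it risks dismissing a real serotonergic effect and altering an infusion that worked. It is quite certain that the final measurement cannot distinguish failure from recovery, though less certain that recovery would be complete. The one addition is a satellite cohort of lesioned and sham rats, given the same infusion and food restriction, and collected for HPLC when the main cohort reaches reversal. Substantial, selective depletion then would support a serotonergic contribution followed by recovery, while normal levels at that point would justify revising the infusion. Until then, the protocol should stay unchanged, and any slowing should be reported with depletion during testing described as unverified.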